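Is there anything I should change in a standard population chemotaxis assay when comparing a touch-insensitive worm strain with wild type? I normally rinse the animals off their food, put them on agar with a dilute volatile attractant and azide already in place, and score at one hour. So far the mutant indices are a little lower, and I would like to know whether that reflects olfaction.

Touch-insensitive mec-4 worms stay clumped for around 15 minutes after washing. Meanwhile, wild type can set off up a gradient that is already evaporating and spreading. A lower index could therefore reflect a late departure, and leaving out animals at the origin will not correct for the odor they missed.

Change the order of additions. Put the rinsed worms on bare agar, remove the liquid, and give every strain 15 minutes to scatter. Once they have, place 1 µL of attractant opposite 1 µL of solvent. Hold back the azide (1 µL of 1 M at each spot) for another 5 minutes, so that it cannot catch worms before there is an odor.

Keep all plates at 18–22°C for the same time, more than 2 hours. Count paralyzed animals in equal areas at the spots, and divide the odor-minus-control difference by their sum.

These timings rest on experience with one mec-4 allele, so watch your own strain. If it takes longer, extend everyone's wait. If it scatters promptly, you may need none.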